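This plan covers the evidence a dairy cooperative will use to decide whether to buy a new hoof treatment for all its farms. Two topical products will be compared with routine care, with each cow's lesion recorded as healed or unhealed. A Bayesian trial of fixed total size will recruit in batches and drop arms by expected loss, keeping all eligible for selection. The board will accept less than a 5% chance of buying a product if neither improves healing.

A trial's false positive rate depends on how animals come to be allocated as well as on its size and final rule. Expected-loss dropping raises that rate in a three-arm Bayesian design examined by simulation, with size and rule held constant. Our trial could share this behaviour, in which case a single-stage figure would understate the board's risk of a useless purchase.

We will first establish that a single-stage trial at full size has type I error below 5% and type II error below 20%, changing the size or margin if needed. We will then simulate a minimum of 5,000 trials in which both products heal at the routine rate, with dropping enabled from the first scheduled review. The purchasing risk is the share that select either product.

If that share meets the limit, the schedule stands. If not, successive batches will be moved ahead of the first review, within the same total, until it does. After confirming power and validating on new runs, we will lock the design and recommend purchase only for a product that wins under it.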